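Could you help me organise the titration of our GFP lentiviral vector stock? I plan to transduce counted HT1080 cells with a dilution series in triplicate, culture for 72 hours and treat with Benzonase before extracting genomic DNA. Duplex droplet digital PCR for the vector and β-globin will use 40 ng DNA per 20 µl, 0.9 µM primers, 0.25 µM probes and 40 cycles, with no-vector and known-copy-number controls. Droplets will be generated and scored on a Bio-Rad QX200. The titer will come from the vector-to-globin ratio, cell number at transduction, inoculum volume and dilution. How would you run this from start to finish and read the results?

I'm comparing vector with globin in the same DNA, so extraction yield and pipetting largely cancel. Globin copies per cell don't cancel, however. HT1080 is usually near diploid, making two a reasonable starting value, but three would make my titer a third too low. A known-copy control from another line wouldn't reveal that, so I'd check my stock's karyotype or globin copy number once.

I also wonder what the sample contains that a stable control lacks. Benzonase removes accessible plasmid, but cannot reach unintegrated vector DNA inside cells. About three divisions dilute those forms without eliminating them, so they could inflate an integrated titer by roughly tens of percent, perhaps twofold. That is tolerable for a routine 72-hour titer. If I needed stable integrants specifically, I'd passage a parallel well for 10 to 14 days.

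I'd seed about 50,000 cells per well, count spare wells at transduction, and add fivefold dilutions in a constant volume. At 72 hours, I'd treat intact cells with Benzonase in magnesium-containing medium, wash thoroughly and extract. My 40 ng represents roughly 6,000 cells, or 12,000 globin copies, giving a comfortable 0.5 copies per droplet. I'd use a single-copy vector target such as psi or RRE, generate droplets, run the 40 cycles and read them. I'd require at least 10,000 droplets, separated clusters, essentially negative no-vector wells and the expected control value.

The plan is sound, and I'd calculate copies per cell as twice the ratio of Poisson-corrected vector and globin concentrations. Titer is that value times cells at transduction times dilution factor, divided by inoculum volume in millilitres. For example, a ratio of 0.25 with 100,000 cells and 0.1 mL of a 1:100 dilution gives 5 × 10⁷ units/mL. I'd average dilutions that respond proportionally, typically around 0.05 to 1 copy per cell, and report a 72-hour HT1080 ddPCR titer.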